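"The deletion failed" is an easy misreading of testes collected long after a gene needed by sperm precursors is switched off. The protein can vanish within days, but cells lacking it die, leaving mostly those that escaped deletion.

Likewise, mineralized gels implanted under mouse skin without a bone-inducing factor can hold mineral for three weeks and then lose it, so a late scan suggests that they never had any. In both cases, waiting removes the evidence.

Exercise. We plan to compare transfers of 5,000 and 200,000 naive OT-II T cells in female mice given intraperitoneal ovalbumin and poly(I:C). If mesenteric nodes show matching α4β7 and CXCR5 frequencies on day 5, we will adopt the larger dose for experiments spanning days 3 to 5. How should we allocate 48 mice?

Solution. One late sample is being asked to vouch for earlier days, although differences can close while a response runs. Here, as with the testes and gels, extra replicates at the endpoint would recover nothing. We would merely approve the large dose more confidently.

For unknown reasons, transferring 50,000–200,000 cells raises the α4β7+ fraction on day 3, despite what competition for priming suggests. The excess is gone by day 5, and CXCR5 frequency shows no detectable change. Divide the mice into six groups of eight: 5,000, 50,000 and 200,000 cells, each collected on days 3 and 5. Calculate high-minus-low differences, with confidence intervals, separately for each day.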